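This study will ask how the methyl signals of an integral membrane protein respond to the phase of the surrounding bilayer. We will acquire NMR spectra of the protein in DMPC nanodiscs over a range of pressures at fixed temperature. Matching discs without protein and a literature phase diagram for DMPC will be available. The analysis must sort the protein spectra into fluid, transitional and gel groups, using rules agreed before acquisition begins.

**Basis for grouping.** Phase assignments will rest on the lipid signals of the protein-containing sample. Embedded protein can raise the gelation pressure of DMPC discs by hundreds of bar, so a boundary taken from the literature could put mostly fluid samples into the gel group.

**Calibration.** Before fixing the pressures for the protein experiments, we will run loaded and empty discs at the same temperature, above 25 °C so that both begin fluid. One-dimensional proton spectra will be collected at 100 bar intervals, with 15 minutes of equilibration per interval.

**Definition of the midpoint.** We will plot acyl-chain proton intensity against pressure and take the inflection of the sigmoidal fall as the midpoint. A curve that only slopes smoothly downward will not be accepted as evidence of gelation.

**Repeat runs.** A curve without an inflection will prompt a cooler run if its signals stay strong, or a warmer run if they start weak. The protein series will use a temperature at which the midpoint lies comfortably within our pressure range.

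**Decision rule.** If the loaded and empty midpoints match, the empty-disc value will serve at that temperature. In every other case the loaded curve will govern. Should no loaded midpoint be obtainable, we will report the spectra by pressure and temperature with no phase assigned. The exception is a sample closely resembling OmpX in 10 nm DMPC discs at 25–35 °C, for which we will use P ≈ 60 × (T − 25) + 600 bar, with T in °C, and identify the phases as estimates.

**Reporting.** The lipid curve will appear beside the methyl data on a shared pressure axis. Spectra preceding the fall will be grouped as mostly fluid, those within it as transitional, and those following it as mostly gel.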